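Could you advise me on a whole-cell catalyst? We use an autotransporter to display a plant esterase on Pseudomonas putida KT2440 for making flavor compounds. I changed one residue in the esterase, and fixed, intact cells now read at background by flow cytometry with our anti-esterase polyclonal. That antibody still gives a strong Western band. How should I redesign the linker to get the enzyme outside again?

Your enzyme may already be outside. A single replacement can apparently reshape a working passenger enough to hide it from a polyclonal, which still recognizes the denatured form on blots.

Before redesigning, treat unfixed cells with proteinase K, starting at 20 µg/mL, 10^9 cells/mL and 37°C. Choose a time that strips the parent enzyme while sparing a protease-sensitive periplasmic protein, then stop digestion and blot alongside untreated cells. If the mutant band disappears too, it was exported. Confirm by staining intact cells for a small tag inserted far from your substitution.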